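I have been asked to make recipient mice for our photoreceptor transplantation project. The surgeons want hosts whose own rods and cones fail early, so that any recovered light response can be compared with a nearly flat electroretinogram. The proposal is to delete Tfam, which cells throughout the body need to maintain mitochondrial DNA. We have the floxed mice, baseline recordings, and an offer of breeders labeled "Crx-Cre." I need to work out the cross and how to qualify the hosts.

I should use the 219-kb BAC-Crx-Cre, and accept those breeders only after confirming their construct. The same label can mean the 12-kb promoter transgene, which also recombines in the retinal pigment epithelium (RPE) and parts of the brain. Removing an essential gene with that line risks retinal whorls, stunting, and early death. Our grafts need healthy RPE and a host that survives. A flat electroretinogram would assure me of neither, since either driver could produce one.

First I will cross the driver to a tdTomato reporter and look for labeled photoreceptors beside unlabeled RPE. I must inspect bipolar cells too, because they express Crx and the grafts need to connect to them.

Next I will mate Cre-positive flox/+ mice to flox/flox mice, expecting a quarter of pups to be knockouts if the loci are unlinked. I will confirm protein loss in sections, examine layering at postnatal day 9, record near day 15, and follow weight and teeth.

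The evidence for this choice comes from one gene pair, so I will check a few litters before booking surgery.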